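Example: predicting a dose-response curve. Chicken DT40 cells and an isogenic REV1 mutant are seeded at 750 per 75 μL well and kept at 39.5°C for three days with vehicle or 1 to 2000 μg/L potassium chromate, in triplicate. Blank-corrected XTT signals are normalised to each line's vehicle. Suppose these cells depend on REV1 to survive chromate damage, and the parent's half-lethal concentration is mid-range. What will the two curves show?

Your prediction rests on XTT tracking the number of surviving cells, so I would first consider growth. You start at 10,000 cells per mL, and doubling every 8 to 10 hours gives roughly 1.5 to 5 million per mL after three days, or fewer with an initial lag. The vehicle wells could approach a plateau, which would hide mild inhibition and push the apparent midpoint upwards somewhat. Normalising each line to its own vehicle handles most of any baseline growth difference. Erasing a real repair defect would take severe saturation, and any slower growth of the mutant is unlikely to outweigh that defect.

Chromate is an oxidant, so it could also interfere with a reduction-based readout. However, your top dose is only about 10 μmol/L, far below the usual XTT concentration, so appreciable direct interference is unlikely. Chicken cells may differ from human cells in uptake and damage response, but that would matter only if you extrapolated the concentrations. Your comparison is between isogenic DT40 lines.

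You should see two falling, roughly sigmoid curves against log concentration, starting near 100% and dropping towards background at strongly toxic doses. The REV1 mutant's curve will lie to the left, with a lower half-lethal concentration. The separation should be clearest around the parent's midpoint, where the parent retains about half its signal and the mutant substantially less. The size of the shift depends on how strongly survival relies on REV1, which the experiment will measure.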